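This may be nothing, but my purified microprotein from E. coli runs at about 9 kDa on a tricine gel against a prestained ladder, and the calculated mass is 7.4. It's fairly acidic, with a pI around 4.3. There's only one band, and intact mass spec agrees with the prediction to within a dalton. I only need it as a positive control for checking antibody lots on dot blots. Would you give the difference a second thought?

No, I wouldn't. Intact mass within a dalton is much stronger evidence than gel mobility, and the single band is reassuring on purity. Acidic proteins often bind less SDS and run high, and prestained ladders are only approximate in this range. Mobility has no bearing on a dot blot anyway.

For comparing lots, these will matter more:

- Freeze single-use aliquots in low-binding tubes, so every lot sees the same material.
- Spot a dilution series, say 100 ng down to 0.1 ng, on 0.2 micron nitrocellulose, since one saturated spot can hide a weak lot.
- Test old and new lots side by side with the same exposure.

Note "7.4 kDa, runs at about 9" on the stock record so nobody else has to wonder.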